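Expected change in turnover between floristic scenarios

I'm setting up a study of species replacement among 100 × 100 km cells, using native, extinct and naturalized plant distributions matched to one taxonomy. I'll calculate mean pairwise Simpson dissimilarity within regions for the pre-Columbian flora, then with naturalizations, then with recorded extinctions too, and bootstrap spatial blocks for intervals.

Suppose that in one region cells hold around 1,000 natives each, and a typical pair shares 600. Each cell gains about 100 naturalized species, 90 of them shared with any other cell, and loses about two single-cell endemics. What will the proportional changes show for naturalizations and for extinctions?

Simpson dissimilarity is the smaller number of unshared species divided by the richness of the poorer cell. It was designed to compare species lists of unequal size and relies on consistently identified presences, which the common taxonomy supports here. The baseline is 400/1,000, or 0.400. Naturalizations raise shared species to 690 and unshared species to 410 per cell, giving 410/1,100, or 0.3727. Losing two endemics then gives 408/1,098, or 0.3716.

The choice of index could matter because Simpson discounts richness differences. These cells, however, have similar richness and similar gains and losses, so there is little to discount. Sørensen gives the same values at equal richness, while Jaccard gives declines of about 5.0% and 0.22%. Reversing the ranking would require overcoming a roughly twentyfold gap, which neither alternative narrows appreciably.

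Naturalizations will therefore reduce turnover by about 6.8%, and recorded extinctions by a further 0.3%, for a total decline of about 7.1%. Both homogenize the flora, with naturalizations contributing over twenty times as much, because many widely shared species are added and very few unique ones are lost.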